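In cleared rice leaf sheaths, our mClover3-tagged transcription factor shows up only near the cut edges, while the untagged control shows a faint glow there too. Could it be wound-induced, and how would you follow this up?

Possibly, but first suspect mClover3 loss away from the cuts. In rice leaf blades it fades in ClearSee unless thoroughly fixed, perhaps because fixative crosses the surface poorly. Sheaths may behave similarly. The control's glow is probably wound autofluorescence from phenolics, which could also explain your signal. Real induction is unlikely if you fixed within minutes, because the protein needs time to be made and mature.

I would check in this order:

1. Image both genotypes at identical settings with a nuclear counterstain. Your factor should be nuclear, whereas autofluorescence usually fills walls and dead cells.
2. Run an emission scan with 488 nm excitation. mClover3 peaks near 518 nm, while autofluorescence is broad.
3. Compare live, freshly razor-scraped tissue with cleared pieces at matched settings and depth. Nuclei visible away from cuts only when alive indicate processing loss.
4. If so, scrape two or three times and immediately fix 5 mm pieces for three hours at room temperature in fresh 4% paraformaldehyde with 0.1% Silwet L-77, under vacuum. Release and reapply it five times initially, then every 15 minutes.
5. If signal stays edge-only, try thinner pieces and longer clearing. Recutting after fixation shows whether nuclei were there but too deep to see.
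6. Once preservation is reliable, wound intact plants and collect at 0, 1, 3, 6 and 24 hours, including untagged controls. Signal that builds at the old wound but not at the harvest cuts supports induction.

Confirm any induction by RT-qPCR of the native gene in wounded wild type, which is also your fallback if imaging stays ambiguous. Nick one end of each piece after fixation to keep its orientation.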